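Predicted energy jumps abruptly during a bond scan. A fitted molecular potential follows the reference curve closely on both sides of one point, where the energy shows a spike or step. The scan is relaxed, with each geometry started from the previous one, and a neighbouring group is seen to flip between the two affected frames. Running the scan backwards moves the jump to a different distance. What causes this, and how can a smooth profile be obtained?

This is almost certainly hysteresis in the relaxed scan. The neighbouring group has two orientations, and the optimizer stays in one until its local minimum disappears, then drops into the other. That happens at a different distance in each direction, whereas a defect in the potential would normally stay at the same geometry.

To get smooth curves, scan each orientation separately, holding the dihedral that flips near its starting value if necessary. Use steps of 0.02 to 0.05 Å and converge forces to 0.01 eV/Å or better, since loose convergence can add spikes. The lower of the two branches at each distance gives the minimum-energy profile, and a kink where they cross is legitimate. If you need the continuous path or the barrier between them, run a two-dimensional scan over bond length and dihedral, or a nudged elastic band calculation. For simply testing the fit, a rigid scan avoids the problem altogether.

To check the potential, compute reference single points on the two affected frames and about ten geometries interpolated between them in internal coordinates. If the two methods agree, no refit is needed. If the model shows a dip or bump that the reference lacks, add those geometries to the training set, along with some slightly displaced copies, and scan again.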